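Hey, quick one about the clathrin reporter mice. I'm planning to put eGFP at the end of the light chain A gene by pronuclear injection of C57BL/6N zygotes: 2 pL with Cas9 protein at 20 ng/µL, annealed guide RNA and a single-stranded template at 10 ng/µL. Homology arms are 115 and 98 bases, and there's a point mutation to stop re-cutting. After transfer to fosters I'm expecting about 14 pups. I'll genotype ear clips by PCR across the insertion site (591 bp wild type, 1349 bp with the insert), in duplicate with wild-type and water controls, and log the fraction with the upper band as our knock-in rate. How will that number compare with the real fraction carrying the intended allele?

Cas9 makes the break, and the embryo repairs it by copying your template, by end joining, or by a mixture of both. Your PCR reports only the distance between the primers. The upper band shows that roughly 758 extra bases are there, but a gel can't distinguish 1349 bp from a product missing a few bases or carrying a substitution.

That matters with a single-stranded donor nearly a kilobase long. Imperfect junctions, small indels and errors from donor synthesis or copying are common enough to affect a handful of founders, and a single missing base can put eGFP out of frame. Your blocking mutation limits re-cutting, but doesn't prevent errors during the original repair. Duplicate PCRs will simply give the same band twice.

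So your number will probably overestimate the fraction with the intended allele, by an amount only sequencing can establish. If four of 14 pups had the band and two were correct, for example, you'd log 29% against a true 14%. Mosaicism and preferential amplification of the short product can also hide a carrier, but you can't count on those errors cancelling.

Log it as “insert-positive by PCR.” Sequence the whole insert and both junctions using primers outside the arms, then breed the good founders. Confirm the sequence and donor copy number in the F1s, since a founder's ear may not match its germline.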